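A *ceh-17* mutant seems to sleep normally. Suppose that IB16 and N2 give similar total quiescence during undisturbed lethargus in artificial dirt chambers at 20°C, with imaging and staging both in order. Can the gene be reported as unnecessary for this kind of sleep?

No. This stock's background suppresses the quiescence loss caused by *ceh-17(np1)*. Check both strains by PCR for *fln-2(ot611)*. IB16 carries it, but whether it is to blame remains unknown. In your existing movies, pair sleep bouts with the motion bouts preceding them. Wild type sleeps longer after prolonged movement, whereas mutants of either background show no detectable increase. Backcross to an *ot611*-negative wild type, selecting *np1* animals without *ot611*, and withhold your conclusion until you have recorded wild type, stock and outcrossed worms side by side.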